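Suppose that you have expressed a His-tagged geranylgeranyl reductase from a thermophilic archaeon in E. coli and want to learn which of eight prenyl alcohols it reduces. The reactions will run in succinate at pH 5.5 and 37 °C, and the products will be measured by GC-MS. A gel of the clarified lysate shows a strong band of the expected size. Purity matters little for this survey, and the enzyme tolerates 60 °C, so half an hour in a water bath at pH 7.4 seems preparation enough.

Use a quick, unheated affinity purification instead. This reductase can stay soluble through heating at neutral pH yet largely precipitate at pH 5.5, making accepted substrates look inactive. Bind the clarified lysate to cobalt or nickel resin, wash with neutral buffer, and elute at pH 7.4, since acidic elution lowers recovery. Acidify only when assembling reactions. The evidence against heating is thin, so check your batch. Hold an aliquot under assay conditions for the full reaction time, centrifuge it, compare supernatant and pellet by SDS-PAGE, and confirm turnover of a known substrate.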